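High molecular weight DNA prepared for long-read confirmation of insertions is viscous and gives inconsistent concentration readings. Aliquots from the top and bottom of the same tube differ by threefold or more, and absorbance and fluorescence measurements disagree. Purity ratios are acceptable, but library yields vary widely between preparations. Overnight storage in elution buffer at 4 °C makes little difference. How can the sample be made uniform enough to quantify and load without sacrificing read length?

The DNA is probably too concentrated to dissolve evenly. Dilute it to roughly 50 to 100 ng/µL in elution buffer, warm it at 37 °C for an hour, and mix slowly with a wide-bore tip. Leave it at room temperature for one or two days with gentle rotation.

Measure the top, middle and bottom, aiming for agreement within about 20%. Vortex or sonicate these small test aliquots before fluorometry, since intact long DNA can under-read. Trust fluorescence over absorbance, which also counts RNA.

If it remains stringy, try five slow passes through a 26-gauge needle, checking the size on a test portion first. This sacrifices the longest molecules, but reads of 20 to 30 kb comfortably span most insertions, and yields usually improve.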